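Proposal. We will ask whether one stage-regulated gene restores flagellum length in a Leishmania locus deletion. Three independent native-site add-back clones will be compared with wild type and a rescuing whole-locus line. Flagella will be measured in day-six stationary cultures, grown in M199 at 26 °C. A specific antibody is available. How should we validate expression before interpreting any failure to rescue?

Review. The usual objection, an unrepresentative clone, is met by having three independent ones. A subtler question is whether validation will stand in for something it doesn't measure, since passing a preliminary test says little about a more demanding one. An add-back with normal protein in culture can lack detectable protein in sand flies, despite making transcript there, and so be wrongly judged insufficient.

That requires validation and scoring to take place in different environments. Your flagella are measured in culture, so ordinary culture validation examines exactly the cells that matter. Blot and stain samples from those day-six flasks. If protein amount and location match the rescuing line but flagellum length remains abnormal, conclude that the gene alone is insufficient under these conditions.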